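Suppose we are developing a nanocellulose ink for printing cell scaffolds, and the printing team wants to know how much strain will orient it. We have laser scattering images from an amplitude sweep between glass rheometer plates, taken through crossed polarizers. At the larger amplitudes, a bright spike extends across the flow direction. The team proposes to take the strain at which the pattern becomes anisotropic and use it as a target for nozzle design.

Before we hand over that number, ask what else grows with amplitude. The plate swings farther, so the beam visits more glass. A patch that throws its own spike, which can happen even through crossed polarizers, would give us a convincing onset. We would then design a nozzle around the position of a smudge.

So we empty the rheometer and take images at several lower-plate angles spanning the whole swing, with all optical and camera settings unchanged. Ideally, we turn the upper plate too. One image could miss the offending patch, and since we have little evidence on how common this is, we test our own instrument.

If spikes show up, we clean or find clear glass and rerun the sweep. We exclude any sectors still affected, identically at every amplitude, as missing data. Now we compare intensity against azimuth in one fixed ring beyond the beam stop.

We quote an onset only from features that are absent from every blank and recur after cleaning and reloading. If the mask hides them, the onset is unresolved. Even a sound onset describes micron-scale structure, so promising aligned particles takes birefringence or X-ray support.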